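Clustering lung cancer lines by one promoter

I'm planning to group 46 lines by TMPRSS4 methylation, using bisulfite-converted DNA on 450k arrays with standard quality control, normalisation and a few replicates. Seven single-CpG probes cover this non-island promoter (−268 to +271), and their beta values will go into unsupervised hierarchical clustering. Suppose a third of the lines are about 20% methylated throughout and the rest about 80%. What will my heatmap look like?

Your groups differ by about 0.6 in beta value at every probe, whereas technical scatter is typically only a few hundredths. With Euclidean distance, lines from opposite groups will be roughly 1.6 apart (0.6 × √7), compared with perhaps 0.1 to 0.3 within a group.

Seven probes might seem few enough for one bad probe, such as one overlapping a sequence variant, to misplace a line. However, the other six would still carry the same large difference, so you would get an odd tile without a change in grouping. Offsets between probe chemistries are also much smaller than the gap and are shared by all lines.

Your heatmap will show two clear blocks, separated by one deep split in the dendrogram. About 15 lines will have the low-methylation colour (beta near 0.2), and about 31 will have the high-methylation colour (beta near 0.8). Each block will be nearly uniform across all seven CpGs from −268 to +271, with only faint striping and short internal branches.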